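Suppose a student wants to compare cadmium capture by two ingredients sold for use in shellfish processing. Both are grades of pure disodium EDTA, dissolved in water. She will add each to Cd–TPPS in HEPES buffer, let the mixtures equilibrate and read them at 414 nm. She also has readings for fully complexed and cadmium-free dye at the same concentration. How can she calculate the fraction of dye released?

Absorbances add. If a fraction f of the dye is free, the reading is A = fF + (1 − f)B, where F and B are the free and complexed standards. Rearranging gives f = (A − B)/(F − B).

This requires each form of the dye to have the same spectrum in samples as in standards. Protein samples can break that condition by shifting the absorption maximum, which is the reason to try SDS with them. These samples contain only EDTA and water, so that problem cannot arise. She should keep the detergent-free buffer and compare f at equal EDTA concentrations.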